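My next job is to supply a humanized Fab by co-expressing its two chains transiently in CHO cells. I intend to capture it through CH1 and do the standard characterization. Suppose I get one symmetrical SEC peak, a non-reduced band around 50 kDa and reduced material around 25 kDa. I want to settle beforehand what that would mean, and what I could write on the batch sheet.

The natural first move would be to add a melting curve and sign off if it looked like a Fab's. But what would that exclude? Some humanized heavy chains leave transient CHO cells as stable, disulfide-linked homodimers despite co-transfected light chain. Two Fd (VH-CH1) chains would bind my resin, weigh about 50 kDa, reduce to 25 kDa and melt in the Fab range. Every result I am imagining fits either molecule, so I couldn't even say that Fab predominates.

Would detecting light chain help? It would suggest that I had some Fab, but a mixture contains light chain too. Most sequences are fine, yet I need to know about this one.

I need the accurate mass of the pair while it is still joined. I'll calculate Fd–light and Fd–Fd from the mature sequences and request non-reduced intact LC-MS. Fd–light alone would support Fab down to the detection limit. An Fd–Fd peak would establish homodimer without giving its exact percentage.

Until I have that spectrum, I will write "consistent with Fab, Fd homodimer or a mixture."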